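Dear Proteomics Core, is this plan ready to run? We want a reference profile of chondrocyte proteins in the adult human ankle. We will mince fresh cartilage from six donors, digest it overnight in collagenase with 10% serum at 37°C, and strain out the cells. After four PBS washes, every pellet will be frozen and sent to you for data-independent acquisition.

Thanks for checking. Serum carryover is the usual concern, but your four washes should deal with that. What troubles us is the night that the cells spend alive while their surroundings are dismantled. Cells adjust to routine handling, and the adjustment gets recorded as their resting state. Merely replating one bone precursor line turns on a stress signal for hours, possibly through membrane tension as the cells spread.

Your digest will raise HMOX1, perhaps a hundredfold, and lower FOXO1 and FOXO3, so your reference would attribute those levels to the ankle. A shorter digest with a translation inhibitor would still allow signalling and protein breakdown.

As you don't need live cells, please fix the fresh fragments before any enzyme touches them, using 0.1% paraformaldehyde for 2 hours at 4°C. Wash in PBS, give them an hour in 0.1% pronase at 37°C, and continue with 0.1% collagenase overnight. The cells will still come free, and we should quantify about 7,000 proteins.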